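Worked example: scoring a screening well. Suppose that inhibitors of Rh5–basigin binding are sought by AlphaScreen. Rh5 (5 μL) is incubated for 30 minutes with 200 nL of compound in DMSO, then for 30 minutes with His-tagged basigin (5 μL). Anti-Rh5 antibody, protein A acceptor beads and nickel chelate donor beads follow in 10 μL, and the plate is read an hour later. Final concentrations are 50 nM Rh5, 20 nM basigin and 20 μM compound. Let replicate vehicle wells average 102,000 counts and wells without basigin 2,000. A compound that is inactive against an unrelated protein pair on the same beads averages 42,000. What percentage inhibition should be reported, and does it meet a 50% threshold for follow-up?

Your counts arise when singlet oxygen from a donor bead reaches a nearby acceptor, so anything that disrupts that chemistry or the bead attachments could resemble inhibition. DMSO is one candidate, but 200 nL in about 20 μL is only 1% at reading, after roughly 4% during the first incubation. That is usually tolerated, and the vehicle wells receive the same exposure, so any suppression is already included in the 102,000 counts.

The compound could also absorb light, quench singlet oxygen or disrupt nickel or protein A capture. However, an effect large enough to remove over half the signal should also appear with the unrelated pair on the same beads, and it does not. If the compound left Rh5–basigin binding alone, you would therefore expect counts near the vehicle value.

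Subtracting the no-basigin background gives a window of 100,000 counts, of which 40,000 remain with compound. Inhibition is 100 × (1 − 40,000/100,000), so report 60% inhibition at 20 μM. This meets the 50% threshold, and the compound should go forward to follow-up.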